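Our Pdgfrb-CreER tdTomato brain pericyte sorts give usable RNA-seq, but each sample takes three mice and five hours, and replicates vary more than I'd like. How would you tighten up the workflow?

I would work on the dissociation first, since pericytes sit within the vascular basement membrane and are easily lost on the strainer or left attached to endothelium.

1. Standardize age, sex, tamoxifen interval and dissected region, and remove the meninges and choroid plexus, which contain labeled cells.
2. Compare your digest with a collagenase/dispase and DNase digest, about 30 to 45 minutes at 37°C, on paired hemispheres. Red vessel fragments on the strainer indicate underdigestion. Then fix the enzyme lot, timing and trituration.
3. Remove myelin by spinning through 20 to 25% BSA at 1,000 g for 20 minutes, which can greatly shorten sorting.
4. Keep everything else cold, and consider actinomycin D during digestion to limit stress transcription.
5. Sort live tdTomato⁺ CD13⁺ CD31⁻ CD45⁻ PDGFRα⁻ singlets through a 100 µm nozzle into lysis buffer.
6. Collect a fixed 1,000 to 2,000 cells for a low-input kit, which may allow one mouse per sample. Balance groups across days and prepare libraries together.

Before changing anything, check your existing data for Acta2 (smooth muscle), Cldn5 (endothelium), Col1a1 (fibroblasts) and Fos (stress) to see what drives the variation. If it is smooth muscle content, single-cell sequencing may serve you better, because these gates won't separate the two mural populations.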